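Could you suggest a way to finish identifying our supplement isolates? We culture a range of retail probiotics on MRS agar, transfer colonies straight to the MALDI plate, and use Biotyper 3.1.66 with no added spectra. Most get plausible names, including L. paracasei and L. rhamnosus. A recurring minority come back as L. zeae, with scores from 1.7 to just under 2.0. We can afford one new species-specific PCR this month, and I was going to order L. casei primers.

Spend the money on an L. rhamnosus assay that is known to exclude L. zeae and L. casei. In your setup, L. rhamnosus is the most probable source of those weak calls. Seeing it correctly named elsewhere does not rule this out. Despite plentiful library entries, it can be called L. zeae something like a quarter of the time.

1. Review the rankings and repeat weak spots with 70% formic acid. An L. casei match near 2.2, even closely followed by L. zeae, tentatively points to real L. casei.
2. Run the new PCR on the weak L. zeae isolates. Known L. rhamnosus must amplify, while L. zeae, L. casei and L. paracasei must not.
3. Verify positives by another assay before renaming them. Sequencing 16S can provide support for L. rhamnosus.
4. Check that negative samples contain amplifiable DNA. Only then buy L. casei and L. paracasei assays, keeping genome sequencing in reserve.

Your existing L. rhamnosus and L. paracasei calls are generally dependable. This testing order has a narrow evidence base, so recheck it by PCR if you update the library or adopt full extraction.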